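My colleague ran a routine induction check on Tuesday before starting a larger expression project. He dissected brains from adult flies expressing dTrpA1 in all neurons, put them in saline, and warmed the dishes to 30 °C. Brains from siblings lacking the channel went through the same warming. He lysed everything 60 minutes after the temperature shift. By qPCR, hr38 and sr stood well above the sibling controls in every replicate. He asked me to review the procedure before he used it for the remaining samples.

Harvesting at one hour is the standard choice, and its weakness appears when it is carried over to dissected brains depolarized with high KCl. Those brains respond slowly, so an hour gives faint hr38 and sr signals and a list made up mostly of stress genes. They need about 90 minutes.

My colleague, however, made the neurons fire by opening a heat-activated channel. An hour suits thermogenetic stimulation, and that remains true when the brain is in a dish, because dissection alone does not produce the delay seen with potassium. His markers also separate clearly from the controls, which is what a usable harvest time should deliver.

I then checked whether warming alone could explain the signal. The siblings without dTrpA1 had spent the same time in the same saline at the same temperature, so his comparison already accounts for heat and incubation.

I told him that the procedure was sound. He should process the remaining samples at 60 minutes, with warmed sibling controls in every batch.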